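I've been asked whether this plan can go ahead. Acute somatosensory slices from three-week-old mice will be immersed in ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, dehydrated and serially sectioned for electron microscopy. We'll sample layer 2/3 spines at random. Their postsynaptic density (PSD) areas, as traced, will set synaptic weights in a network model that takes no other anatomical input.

We'd be treating processed dimensions as living ones, which makes me pause, since chemicals can shift material before it sets. Formaldehyde gathers suspended nerve terminals into oversized clumps, probably by continuing to link them.

In slices, the vulnerable part is the watery spine head, which can shrink enough to need ×1.22 on diameter and ×1.81 on volume. Labs get mixed results, so anyone using head sizes should check them against high-pressure-frozen tissue.

But no head size enters this model. Each structure takes its own factor, and with this age, layer and protocol the PSD's is ×1, plausibly because its scaffold resists shrinkage. Borrowing the head correction would make our weights about 50% too large. I'll approve the plan and use the PSD areas as traced.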